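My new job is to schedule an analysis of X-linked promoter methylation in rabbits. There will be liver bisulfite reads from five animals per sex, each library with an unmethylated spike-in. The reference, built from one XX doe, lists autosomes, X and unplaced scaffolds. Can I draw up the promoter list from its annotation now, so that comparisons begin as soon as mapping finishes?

Incomplete conversion is the obvious concern, but the spike-ins will reveal that library by library. What makes me pause is relying on chromosome labels in an assembly that shows no Y. If a donor carries a chromosome that goes unlisted, its sequence can be built into the others. With a male donor, some of my "X" promoters might be Y and absent from females, and I would need local depth by sex, followed by PCR, before settling the list.

That requires Y DNA to have entered the assembly, however, and this doe had none to contribute. I'll extract the annotated X promoters this week, apply the usual conversion and coverage filters when the reads arrive, and go straight on to the comparison.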